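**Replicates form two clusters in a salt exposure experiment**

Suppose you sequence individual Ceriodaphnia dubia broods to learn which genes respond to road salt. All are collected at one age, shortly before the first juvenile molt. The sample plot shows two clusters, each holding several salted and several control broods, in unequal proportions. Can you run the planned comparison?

First color the plot by kkv and nvd1, genes that rise before molting. Equally aged Daphnia pulex R9 broods split into high and low groups late in their first instar, probably by molt phase. A similar split here would let group differences masquerade as salt effects.

If the markers are level, run your planned test. If they follow the clusters, a workable option is to test salt within a cluster, using the first principal component of the markers' variance-stabilized counts as a covariate. That can remove real effects, so present the unadjusted, all-brood comparison beside it.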